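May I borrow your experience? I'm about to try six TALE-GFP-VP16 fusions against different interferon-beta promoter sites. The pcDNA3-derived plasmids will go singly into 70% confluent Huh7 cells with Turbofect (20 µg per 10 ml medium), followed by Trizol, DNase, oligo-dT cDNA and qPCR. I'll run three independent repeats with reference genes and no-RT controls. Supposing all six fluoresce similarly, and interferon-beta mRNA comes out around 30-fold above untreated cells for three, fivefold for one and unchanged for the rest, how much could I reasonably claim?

Let's start with what separates our transfected cells from untreated ones: Turbofect, plenty of plasmid DNA and a foreign activator. Interferon-beta responds to foreign nucleic acid, so could the treatment alone explain the rise? It would have to give 30-fold induction with three plasmids and none with two others that share the backbone, dose, GFP and VP16. Those two inactive constructs are effectively our matched controls, and they show that any general response is small. That also fits the weak DNA sensing of Huh7 cells.

Could the inactive pair simply have failed to get in or express? Similar fluorescence makes that unlikely, and small differences in abundance would hardly produce this spread. We might also wonder about genomic DNA, since the interferon-beta gene has no introns, but DNase treatment and clean no-RT controls would settle that.

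So we can reasonably claim that four of the six fusions raise endogenous interferon-beta mRNA in Huh7 cells, three strongly at about 30-fold and one modestly at about fivefold. The effect depends on the DNA-binding repeats, and targeted promoter activation is much the likeliest explanation. We should show the two inactive constructs prominently, because they carry that argument. We haven't directly measured promoter binding, genome-wide specificity or secreted interferon, and an inactive fusion could reflect either a poor site or a weakly binding array, so we word the ranking in terms of constructs.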